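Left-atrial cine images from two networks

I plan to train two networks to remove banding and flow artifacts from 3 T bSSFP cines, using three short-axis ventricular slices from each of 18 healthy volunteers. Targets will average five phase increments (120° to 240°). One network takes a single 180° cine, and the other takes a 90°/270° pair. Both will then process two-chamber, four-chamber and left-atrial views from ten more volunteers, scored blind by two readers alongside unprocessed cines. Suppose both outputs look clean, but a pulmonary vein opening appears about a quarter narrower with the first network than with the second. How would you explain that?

With a TR of roughly 3 ms, dark bands repeat every 330 Hz, and the 180° cine has nulls near ±165 Hz. Pulmonary veins border lung and can sit roughly 100 to 200 Hz off resonance at 3 T, so their inflowing blood may lose much of its signal. In the 90°/270° pair, one cine is bright where the other is null. The second network therefore has measured lumen to use, while the first must guess from ventricular training and may render a void as clean wall.

Could breath-hold position or cardiac phase explain it? A quarter of a roughly 15 mm opening is about 4 mm, or two to three pixels. A centred slice would have to shift about 5 mm to lose that much, against a typical 1 to 3 mm. Ostial size does vary substantially through the cycle, but matching frames largely removes that. Blurring from pair misregistration should add only about a pixel.

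Most likely, the single-input network has falsely narrowed the vein by turning signal loss into plausible anatomy, which cleanliness scores would miss. Measure the opening on the raw 90°, 180° and 270° cines at matched phase. I expect a dark region at 180° over the missing lumen, with the wider opening visible in at least one of the others.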